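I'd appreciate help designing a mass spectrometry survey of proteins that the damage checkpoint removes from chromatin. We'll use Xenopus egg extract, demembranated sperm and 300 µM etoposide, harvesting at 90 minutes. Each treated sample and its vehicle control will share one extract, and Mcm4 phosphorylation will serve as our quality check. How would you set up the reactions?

Batch variation is what people usually raise, but pairing samples within an extract deals with it. The weaker point is defining a pathway's work as treated minus untreated. If the treatment also alters something else that governs the signal, the difference contains both. Neuroscientists meet this when a calcium channel blocker also shrinks the voltage spike that opens other channels, probably making its target seem to carry more calcium than it does.

Your protein recruitment depends on nuclear assembly, much as their calcium depends on the spike. Etoposide present from the start can trap topoisomerase II on decondensing sperm and leave nuclei stunted. Bound Cdc7 falls independently of the checkpoint, probably through poor assembly and import, and I'd suspect that other proteins could join it as false hits. Your quality check could even favour those samples, because losing Mcm4 hyperphosphorylation probably takes both depleted Cdc7 and checkpoint-driven dephosphorylation.

Give the sperm about 30 minutes at 23 °C, confirm that nuclei have formed, and only then add etoposide. Verify the checkpoint through something like Chk1 phosphorylation, since Mcm4 may now look normal. The side effect isn't consistent across labs, so pilot additions at 0, 15 and 30 minutes, measuring nuclear size and bound Cdc7. Include 5 mM caffeine arms in both pilot and survey, and judge rescue protein by protein.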